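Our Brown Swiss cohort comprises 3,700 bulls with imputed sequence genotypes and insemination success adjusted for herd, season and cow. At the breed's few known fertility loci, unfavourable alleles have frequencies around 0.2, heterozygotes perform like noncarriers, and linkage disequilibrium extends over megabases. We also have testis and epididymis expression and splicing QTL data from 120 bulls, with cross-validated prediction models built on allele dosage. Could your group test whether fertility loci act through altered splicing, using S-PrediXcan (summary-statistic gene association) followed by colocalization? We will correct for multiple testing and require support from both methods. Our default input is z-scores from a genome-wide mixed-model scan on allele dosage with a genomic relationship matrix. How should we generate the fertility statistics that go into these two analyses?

Let's see what the default would do with these loci. The relationship matrix addresses family structure, and the phenotype is already adjusted for the main environmental effects. But heterozygotes performing like noncarriers means the known effects are recessive, whereas a dosage scan places heterozygotes halfway between the homozygotes.

How much does that cost? At a frequency of 0.2, about 4% of bulls, roughly 150, are affected, while nearly 1,200 heterozygotes show nothing. Under Hardy–Weinberg proportions, dosage captures 2q/(1+q) of a recessive locus's variance, which is one third here. A recessive z-score of 8 would shrink to about 4.6. Very strong loci could survive, but moderate ones could easily fail your requirement for support from both methods.

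So I'd want to test homozygosity. Does that clash with splicing models built on dosage? Biologically it needn't, since each copy can shift splicing while fertility falls only with two. Statistically, though, S-PrediXcan scales its weighted sum of z-scores using dosage covariance, and homozygosity indicators have a different covariance. We can recompute that from your genotypes. The result should be a valid association test, although its effect size would no longer mean fertility change per unit of splicing.

Colocalization can compare recessive fertility evidence with additive splicing evidence, because it asks whether the causal variant is shared. With megabase linkage disequilibrium and 120 tissue donors, however, both methods could be fooled by the same neighbouring variants, so agreement would nominate a splicing mechanism without proving it.

I'd therefore generate the statistics for both analyses from a recessive mixed-model scan, coding minor-allele homozygotes against everyone else and keeping the relationship matrix. Give S-PrediXcan variances and covariances from that same coding, with weights aligned to the same alleles, and exclude variants with too few homozygotes for stable estimates.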